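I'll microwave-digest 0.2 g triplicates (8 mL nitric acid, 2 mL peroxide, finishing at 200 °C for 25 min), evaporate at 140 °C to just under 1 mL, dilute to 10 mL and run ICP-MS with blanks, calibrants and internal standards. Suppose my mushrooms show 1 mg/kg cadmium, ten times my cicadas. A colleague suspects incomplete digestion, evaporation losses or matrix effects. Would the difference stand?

The final solutions would contain about 20 and 2 µg/L cadmium, both far above ordinary ICP-MS detection limits. To create that gap from equal contents, the cicadas would have to lose 90% of their cadmium or signal while the mushrooms lost none. Nitric acid and peroxide at 200 °C release cadmium well from 0.2 g of either tissue, chitin included. Cadmium is not volatile from nitric acid at 140 °C, and the digests stay wet. Matrix effects at this dilution are roughly tens of percent at worst, and the internal standards correct most of that. With clean blanks and agreeing triplicates, the roughly tenfold difference stands.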